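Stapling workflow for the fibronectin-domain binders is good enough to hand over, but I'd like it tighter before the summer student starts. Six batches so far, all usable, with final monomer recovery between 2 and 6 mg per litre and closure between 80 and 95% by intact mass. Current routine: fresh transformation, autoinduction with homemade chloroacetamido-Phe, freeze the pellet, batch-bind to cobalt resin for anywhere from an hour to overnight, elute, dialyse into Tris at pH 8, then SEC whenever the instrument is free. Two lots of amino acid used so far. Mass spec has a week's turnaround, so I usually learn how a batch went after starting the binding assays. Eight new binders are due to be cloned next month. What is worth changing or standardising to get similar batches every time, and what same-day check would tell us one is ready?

I'd fix the time on cobalt first and give stapling its own timed step. At present it continues through binding, dialysis and the wait for SEC, so every batch gets a different reaction. Long binding also crowds unclosed molecules together, which may favour crosslinked oligomers at the expense of monomer.

Bind for 45 minutes at 4 °C with a fixed amount of resin per gram of cells. Elute, desalt into Tris at pH 8 and incubate at 10 to 20 µM, starting with 16 hours at 25 °C. Run one time course to confirm where closure levels off. Set the pH at the working temperature, since Tris shifts considerably, and omit DTT and mercaptoethanol, which consume chloroacetamide. Book SEC before thawing cells, so the frozen pellet is your only open-ended pause.

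Upstream, fix the culture volume, temperature and harvest time. Compare both amino acid lots by NMR and parallel small expressions, then make one lot for the whole summer. Check your six batch records against lot and binding time for clues. If expression itself still varies, IPTG induction at a set OD gives tighter control.

Check the old SEC traces for oligomers, too. His tagging with nickel purification can encourage them with this amino acid, though that may not carry over to your binders on cobalt. If losses are substantial, compare one untagged binder, purified by ion exchange and stapled overnight at pH 8.5, before cloning the next eight.

For the same-day check, denature a few micrograms in SDS near pH 7, treat briefly with 0.2 mM TCEP, then add 2 mM 5 kDa PEG-maleimide for 30 minutes and run a reducing gel. Provided the staple cysteine is the only one, open protein shifts upwards, closed protein stays put and oligomers show in the same lane. Include a cysteine-only variant as a positive control, and calibrate against batches of known closure. Ellman's assay is quicker, but uses more protein and mistakes oxidised cysteine for closure.

Reasonable starting release criteria are 90% closure and 95% monomer, with longer incubation for underclosed batches and mass spec as later confirmation. The eight new binders may close at different rates, so check each on its first prep. Have the student begin with a binder you know well, alongside a frozen aliquot of your best batch.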